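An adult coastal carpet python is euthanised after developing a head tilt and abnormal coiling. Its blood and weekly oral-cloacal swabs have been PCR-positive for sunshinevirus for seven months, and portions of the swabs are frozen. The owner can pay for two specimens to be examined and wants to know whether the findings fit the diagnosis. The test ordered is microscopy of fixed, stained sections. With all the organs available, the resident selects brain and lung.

**Question 1. When would brain and lung be poor choices in a snake like this?**

They would be poor choices for virus isolation. Months into infection, these organs can show clear changes yet yield nothing in culture. Isolation is better attempted from a filtered swab, selected from the series for its high qPCR load, and from pooled liver and kidney.

**Question 2. Does that concern affect this submission?**

It does not, because the order is for stained sections. Histology shows tissue damage and needs no living virus. The brain has the most consistent lesions in this disease, and the lung often contains inclusions, so the resident has chosen well.

**Question 3. How should the resident proceed?**

She should fix both organs in 10% neutral buffered formalin, making sure that the hindbrain is included, and request routine haematoxylin and eosin sections. The pathologist should look for hindbrain lesions and lung inclusions and interpret them alongside the signs and PCR history. The frozen swabs can stay in storage.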